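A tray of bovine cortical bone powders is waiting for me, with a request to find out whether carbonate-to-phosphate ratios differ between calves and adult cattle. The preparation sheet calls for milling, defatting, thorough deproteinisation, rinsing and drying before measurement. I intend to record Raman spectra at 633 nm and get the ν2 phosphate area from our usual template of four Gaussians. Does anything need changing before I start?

Bovine cortex and ν2 make me think of the shoulder near 393 cm⁻¹. In whole bone, the organic matrix puts signal at 380–410 cm⁻¹, and counting it as phosphate drags the carbonate-to-phosphate ratio down. With intact tissue, I would give it a separate Gaussian and exclude that area.

These powders, though, will be thoroughly deproteinised by the time they reach the microscope. The matrix that produces the shoulder will be gone, and four phosphate Gaussians describe the band that remains. There is nothing for a fifth to account for, and I have no reason to cut the range short.

So the template can stay as it is. I'll measure several spots on each powder at high resolution, average them and remove the background in the normal way. Then I'll fit the four components, add their areas and divide the carbonate area by that total. Each animal will contribute one ratio, and I'll compare calves with adults using the same settings for the whole tray.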